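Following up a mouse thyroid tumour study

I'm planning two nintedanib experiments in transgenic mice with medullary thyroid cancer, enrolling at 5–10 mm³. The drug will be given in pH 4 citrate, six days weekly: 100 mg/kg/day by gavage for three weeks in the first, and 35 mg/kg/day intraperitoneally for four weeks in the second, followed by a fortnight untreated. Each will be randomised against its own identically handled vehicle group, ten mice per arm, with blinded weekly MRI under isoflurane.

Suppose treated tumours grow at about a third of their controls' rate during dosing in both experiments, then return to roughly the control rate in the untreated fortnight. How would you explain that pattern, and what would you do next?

I start with what MRI measures: the volume of tumour cells, blood, fluid and dead tissue together. Nintedanib inhibits VEGF, FGF and PDGF receptors, so it could reduce vascular leak and make a tumour smaller without slowing cell accumulation. If that were all it did, I'd expect an early volume step, then growth at the control's proportional rate, and a jump on withdrawal. Sustained slowing for three or four weeks, followed by ordinary growth, fits that poorly. Retained necrotic tissue could hide some killing, which histology would reveal.

Could the change of route mislead me? Exposure may differ, although oral bioavailability is low, so the smaller intraperitoneal dose need not deliver less drug. Each experiment has its own vehicle group, so both effects stand. I just couldn't infer equal exposure or isolate the effect of treatment duration.

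I'd therefore read this as real, reversible growth restraint, most likely antiangiogenic. The drug limits vascular support, viable tumour persists, and growth resumes as vessels recover. Regrowth off treatment doesn't indicate resistance, and the treated tumours should remain smaller than controls, having gained roughly two to three weeks from the longer course.

Next I'd collect tumours at the end of dosing and after withdrawal for CD31, Ki-67, cleaved caspase-3, cell density and necrosis, adding RET pathway phosphorylation to look for direct tumour cell effects. Vessel density that falls and then recovers would support my reading. I'd then compare continuous dosing with stopping and rechallenging, and test a combination with an agent directed at the tumour cells.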